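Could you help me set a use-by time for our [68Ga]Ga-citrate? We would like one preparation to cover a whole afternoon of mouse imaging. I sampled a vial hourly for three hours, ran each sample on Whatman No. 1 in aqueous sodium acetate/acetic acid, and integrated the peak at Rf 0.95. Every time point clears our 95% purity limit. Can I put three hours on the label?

Remeasure before assigning that time. On paper in this buffer, free gallium can divide between Rf 0.2 and 0.95, so some may have counted as product. Experience differs among laboratories, so test generator eluate alone on paper and on iTLC-SG.

Once eluate gives only a near-origin peak on iTLC-SG, repeat the time course on those strips in acetate. Expect free gallium near 0.1 and product near 0.9. Check colloid at the origin of a second iTLC-SG strip run in acid-citrate-dextrose. Label only the period throughout which product exceeds 95% of the acetate strip's background- and decay-corrected counts.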